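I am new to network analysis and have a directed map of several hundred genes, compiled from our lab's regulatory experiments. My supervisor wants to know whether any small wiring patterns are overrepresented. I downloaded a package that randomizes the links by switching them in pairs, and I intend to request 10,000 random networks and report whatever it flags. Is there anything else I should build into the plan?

Repeat the whole analysis under at least four seeds, and trust only what recurs. Switching can dwell among near-identical networks, making chance variation look too small however impressive 10,000 sounds. Export the per-network counts and compare each repeat's histogram, average, standard deviation and flagged patterns. Mismatches call for more switches ahead of sampling and between samples. If they survive that, say significance is undetermined.

Before starting, also define "overrepresented." Many packages test a pattern's proportion among connected subgraphs of its size, which can rise even when its count falls. Commit to one definition and show both.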